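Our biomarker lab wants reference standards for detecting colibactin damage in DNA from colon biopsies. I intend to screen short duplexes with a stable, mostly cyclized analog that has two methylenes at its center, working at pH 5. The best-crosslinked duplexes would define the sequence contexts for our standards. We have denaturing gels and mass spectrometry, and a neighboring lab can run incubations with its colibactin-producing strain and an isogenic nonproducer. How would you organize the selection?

Let the bacteria choose the contexts, because your screen could select sites that colibactin hardly crosslinks. At pH 7.4, bacterial colibactin favors AT-rich sites and nearly fails when both central pairs are GC. Your analog crosslinks those GC-centered sites robustly at pH 5.

Why would they disagree? My best guess is the replaced center: colibactin's protonated nitrogen lies near the central adenines, and I suspect that it attracts AT pairs and collides with guanine amino groups. Would losing it make GC actually preferable? I think that takes something more, perhaps the remaining scaffold, cyclization or the acidic, cell-free reaction.

1. Prepare two single-site duplexes, one with the native AT-rich site and one with both central pairs changed to GC. Changing only one makes a poor test, since colibactin tolerates it.

2. Have your neighbors expose each to the producer and nonproducer. A workable recipe is 60 μL of culture at OD600 0.4–0.5 added to 2 μg of DNA in 140 μL of DMEM-HEPES at pH 7.4, held for 5 hours at 37 °C.

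3. Treat the same duplexes with the analog at pH 5 and in that medium. Include vehicle controls and keep both agents below saturation.

4. Run a denaturing gel and calculate 100 × crosslinked intensity / (crosslinked + uncrosslinked intensity). Compare the order of sites within each agent, since their effective doses differ.

5. If the orders agree under some condition, extend that comparison to central, reacting and flanking substitutions.

6. Map the reacting bases. You can depurinate at 90 °C for 1 hour, precipitate, cleave in 1 M piperidine at 90 °C for 30 minutes, and identify fragments by mass spectrometry. Include duplexes without crosslink bands, which may still hold single-strand adducts.

Base your standards on the bacterial sites, and admit the analog to the selection only if its rankings and reacting bases both match.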